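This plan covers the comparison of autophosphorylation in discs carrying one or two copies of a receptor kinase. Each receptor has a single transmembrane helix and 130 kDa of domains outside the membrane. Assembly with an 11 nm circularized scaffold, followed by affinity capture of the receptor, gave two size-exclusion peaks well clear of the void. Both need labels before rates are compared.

The earlier peak will be treated as two copies and the later as one. That order can reverse when an added protein displaces much of the lipid inside a fixed belt while contributing little outside it, leaving a more compact disc. Here a second helix displaces only a handful of lipids and brings 130 kDa of external bulk, so the particle should grow. We will confirm the labels by routine calibrated densitometry, doubling the receptor-to-scaffold molar ratio, and then compare initial rates per receptor.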